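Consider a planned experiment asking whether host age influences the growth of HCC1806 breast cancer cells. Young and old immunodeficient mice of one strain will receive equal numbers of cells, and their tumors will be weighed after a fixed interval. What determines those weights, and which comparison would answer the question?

1. Every tumor grows in a particular host at a particular site. Because growth is roughly multiplicative, work with log weight. Let H be 0 for young hosts and 1 for old, and let S be 0 for the flank and 1 for the mammary fat pad:

   ln(weight) = a + bH + cS + dHS + error.

2. Subtract young from old at each site. The expected difference is b in the flank and b + d in the fat pad. The corresponding ratios of geometric mean weights are exp(b) and exp(b + d).

3. One site supplies only one ratio. Treating it as the general host effect assumes that d is zero.

4. That assumption fails for known host effects on MDA-MB-231. Rag1-null strains differ in the flank without differing detectably in the fat pad, whereas stromal integrin α11 loss detectably reduces growth only in the fat pad. Those facts do not tell us d for age and HCC1806, so it must be estimated.

5. Four coefficients require four groups. Implant young and old hosts at each site, with one tumor per mouse.

6. Anything that changes along with site becomes mixed into c and, if it affects the hosts unequally, into d. Therefore use females throughout, one cell preparation and dose, and matching implantation procedure and pain relief. Randomize to site within each age group.

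7. Measurement error can also vary with site. Confirm placement and use excised weights, since calipers can misread fat pad tumors.

8. Fit the model and test d directly. The quantity exp(d) is the fat pad ratio divided by the flank ratio. It measures site dependence without explaining it.

9. Report both ratios with confidence intervals, assigning any null to its own site. For later work under these conditions, use a single site only if both show a similar host gap with narrow intervals. Otherwise, retain all four groups.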